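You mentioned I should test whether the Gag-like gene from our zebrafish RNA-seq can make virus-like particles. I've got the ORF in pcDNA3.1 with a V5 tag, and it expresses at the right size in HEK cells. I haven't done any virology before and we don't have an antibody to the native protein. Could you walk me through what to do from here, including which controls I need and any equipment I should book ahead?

Start by testing whether it is released in pelletable form. Transfect a 10 cm dish with 10 µg DNA and collect medium at 48 hours. Clarify, filter at 0.45 µm and spin through 20% sucrose at 100,000 g for two hours at 4 °C. Blot pellet and lysate with anti-V5, which is the only antibody you need for your protein.

Include these controls:

- Empty vector shows background.
- HIV Gag alone confirms particle recovery.
- V5-tagged GFP and a calnexin blot reveal nonspecific release and debris.

Vesicles also pellet, so even a strong band does not establish VLPs. Follow positives with an iodixanol gradient and electron microscopy of the fractions and of cells fixed at harvest, looking for regular shells. If nothing is released, move the tag and check lysate for intracellular capsids.

Book the ultracentrifuge, swinging-bucket rotor training and negative-stain and thin-section EM now, and check your biosafety approval.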